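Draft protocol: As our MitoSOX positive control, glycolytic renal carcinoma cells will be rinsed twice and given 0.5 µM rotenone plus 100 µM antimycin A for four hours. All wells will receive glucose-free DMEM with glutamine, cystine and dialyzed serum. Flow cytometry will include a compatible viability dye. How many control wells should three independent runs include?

Comments: Dead cells might distort the signal, but the viability dye lets you exclude them.

A small allocation assumes a clear response, and some responses appear only under hardship. A bacterial protease placed in the mitochondria of adenine-requiring yeast, for unknown reasons, looks inactive until adenine dwindles. Similarly, glucose can keep these inhibitors from raising MitoSOX, probably by sustaining energy and antioxidant supplies. Laboratories differ on this, so anyone treating fed cells should check. Your medium, however, supplies no glucose, so the ordinary allocation will do.

1. Allow duplicate inhibitor and vehicle wells per run, twelve altogether.
2. Treat as drafted, then stain with 5 µM MitoSOX for 30 minutes.
3. Compare live-cell medians, counting each run as one replicate.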